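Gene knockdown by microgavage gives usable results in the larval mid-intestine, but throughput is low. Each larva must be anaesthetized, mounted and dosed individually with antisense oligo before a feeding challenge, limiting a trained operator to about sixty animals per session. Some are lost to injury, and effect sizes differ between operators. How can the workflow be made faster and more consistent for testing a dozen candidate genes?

I would replace gavage with soaking, which removes the injuries and operator differences. Specialized mid-intestinal enterocytes take up swallowed medium by pinocytosis, and enough ordinary morpholino reaches its target to give partial knockdown without a carrier. Efficacy needs checking for each gene, so start with a pilot.

Assuming these are zebrafish and morpholinos, take your best validated oligo and soak 6 dpf larvae at 10, 20 and 50 µM, about ten per 0.5 ml well, in triplicate. Include control oligo and your usual gavage. Run the feeding challenge after 24 hours, or about 48 for stable proteins, keeping oligo in the water throughout, as the effect may not survive washout. Compare knockdown in dissected mid-intestine, by qPCR for splice blockers or protein for translation blockers. Oligo is the main cost, at 10 nmol per well for 20 µM, so keep volumes small and plates humidified.

If soaking gives enough knockdown, screen all twelve genes in parallel across three clutches, scoring the uptake segment blind and treating the well as the replicate. Confirm hits with a second oligo or a mutant. A negative result may just reflect residual protein.

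If it falls short, use F0 crispants, injecting Cas9 with three guides per gene at the one-cell stage. Several hundred embryos per morning is realistic, and this is also better for targets outside the mid-intestine, though developmental defects can confound feeding results.

For any remaining gavage, use multi-groove agarose moulds, a calibrated volume of about 4 to 5 nl and phenol red to spot failed doses, with each operator handling every group.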